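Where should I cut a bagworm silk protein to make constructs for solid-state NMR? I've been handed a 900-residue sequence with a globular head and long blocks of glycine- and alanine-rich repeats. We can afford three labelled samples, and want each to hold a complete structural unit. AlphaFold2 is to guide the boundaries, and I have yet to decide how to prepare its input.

My boundaries will depend on finding relatives for highly monotonous sequence. A search can largely skip such stretches, probably because it suppresses compositionally biased hits, and the resulting model tends to show coil there.

If I took ColabFold's default MMseqs2 route, the head might look like the only unit. I could then cut straight through a repeat fold, or leave it out altogether.

I'll build a Jackhmmer alignment too, since it can reach repeats that the default leaves almost uncovered. That means searching unmasked against UniRef90, small BFD and MGnify, starting from 50% coverage and 20% identity, and loosening coverage if the head loses its homologues. After checking per-residue depth in both alignments, I'll compare five models from each, and place provisional cuts outside any fold that recurs.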